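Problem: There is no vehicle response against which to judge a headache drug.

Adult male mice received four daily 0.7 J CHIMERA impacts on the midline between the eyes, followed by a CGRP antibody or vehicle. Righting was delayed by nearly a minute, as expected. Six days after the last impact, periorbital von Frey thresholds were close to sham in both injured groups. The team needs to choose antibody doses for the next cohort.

Fix impact placement before choosing doses. Hits over bregma can produce clear facial allodynia, while identical hits about 5 mm forward can leave thresholds near sham. Both delay righting, which reflects loss of consciousness and does not establish trigeminal sensitization. Keep 0.7 J, position the head by external landmarks, and ink the piston to verify contact. Pilot sham, bregma and your current site, estimating the between-site difference with a confidence interval, since evidence for this pattern is limited. Start dose finding once bregma impacts give the antibody a deficit to reverse.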